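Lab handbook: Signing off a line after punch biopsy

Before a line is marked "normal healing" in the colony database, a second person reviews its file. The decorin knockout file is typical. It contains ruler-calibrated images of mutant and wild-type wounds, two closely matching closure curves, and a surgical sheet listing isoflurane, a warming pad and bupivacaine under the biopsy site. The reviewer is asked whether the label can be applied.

Matching curves arise either when a gene contributes little or when the procedure removes the wild type's lead. Bupivacaine can do the latter, slowing closure for days even though every mouse gets it and wounds finish on schedule.

1. **Enter "unresolved; no difference detected under bupivacaine, masking possible".** These images cannot separate the explanations.
2. **Repeat with saline alongside the drug, randomising within genotype.** You need wounds free of bupivacaine to justify the label. Have the vet choose substitute analgesia for all arms, as that too may affect healing.
3. **Score each mouse as f(0)/2 + f(1) + f(2) + f(3) + f(4) + f(5)/2.** Here f is the fraction of original area open on that day. This captures delays that later disappear.
4. **Subtract the mutant-minus-wild-type gap with drug from the gap with saline.** Its confidence interval shows how firmly the gap depends on treatment.
5. **Look for slowed wild types and a reduced gap under bupivacaine.** Findings elsewhere vary, so masking needs confirming in our colony.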